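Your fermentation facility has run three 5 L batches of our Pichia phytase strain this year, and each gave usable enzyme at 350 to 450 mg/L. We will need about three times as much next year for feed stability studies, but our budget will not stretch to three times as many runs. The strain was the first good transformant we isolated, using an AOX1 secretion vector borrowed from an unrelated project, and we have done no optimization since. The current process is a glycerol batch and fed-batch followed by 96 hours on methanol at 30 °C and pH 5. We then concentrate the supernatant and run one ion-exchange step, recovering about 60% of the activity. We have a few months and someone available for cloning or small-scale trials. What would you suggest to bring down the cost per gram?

We would put the time into a better strain, with some process trials alongside. An unscreened first transformant usually leaves room for improvement, and since the cost per run is largely fixed, titer is your main lever. Threefold overall is plausible, though not guaranteed: doubling titer and raising recovery from 60% to 80% would give about 2.7-fold.

1. Start with gene dosage. Sequence the existing cassette, then retransform and select on increasing antibiotic concentrations, such as 100 to 1,000 µg/mL Zeocin if that is your marker. Screen 50 to 100 clones in deep-well plates by activity against the current strain, and retest the best in flasks. The highest copy number isn't always the best producer.
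2. In parallel, compare the borrowed leader with the complete alpha-factor leader, the Ost1 signal alone and the Ost1/alpha-pro hybrid, using a codon-optimized gene. Rankings vary between proteins and labs, and alpha-factor may well remain best, so check both activity and leader cleavage before switching. Keep the mature enzyme unchanged, including tags, so your stability data remain comparable.
3. Test induction at 22, 25 and 30 °C and at pH 5 and 6. Cooler induction often reduces proteolysis and improves folding, and it needs no cloning. Assay any retained fermentation samples too, since activity still climbing at 96 hours would justify an extra day or two.
4. Track activity through concentration, flow-through, wash and elution to find the missing 40%. Flow-through losses call for lower conductivity, a different pH or more resin. Better still, ask whether the studies need chromatography at all. Feed enzymes are commonly used as concentrates, and diafiltration alone could raise your yield by up to half, provided proteases don't compromise stability.
5. If extra copies stop helping and enzyme accumulates inside the cells, try coexpressing PDI or spliced HAC1.

Remove phosphate from samples before assaying, or the medium will swamp a phosphate-release readout.

After about three months, we would run the best clone at 5 L, since plate rankings don't always hold, and count that batch toward your supply. If gains fall short, price one larger contract run, which usually costs much less per gram.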